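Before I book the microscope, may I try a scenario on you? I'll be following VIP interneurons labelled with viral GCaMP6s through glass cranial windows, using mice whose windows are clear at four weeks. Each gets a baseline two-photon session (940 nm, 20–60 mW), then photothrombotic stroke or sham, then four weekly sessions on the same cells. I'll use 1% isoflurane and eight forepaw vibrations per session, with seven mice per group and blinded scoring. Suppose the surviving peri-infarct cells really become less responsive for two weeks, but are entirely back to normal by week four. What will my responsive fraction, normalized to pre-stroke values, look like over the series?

Let's draw weeks along the bottom and put baseline at one. A cell counts as responsive when its calcium signal clears a detection threshold, so we need to ask whether anything besides its physiology could move it across that threshold over the series.

The first candidate is declining image quality. Bone regrowth, thickening dura or accumulated light damage could bury small responses and make recovered cells look impaired. To erase the recovery, though, that would have to hide a substantial share of responses by week four. We are starting with windows that have already stayed clear for four weeks, and these usually remain usable for months. Five brief sessions at 940 nm and 20–60 mW are also an ordinary exposure. General deterioration, or drift in GCaMP expression, would show up in the shams, and steady decline would not produce a dip followed by a rebound.

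The shams cannot cover optical changes caused by the stroke itself. Swelling and scattering near the lesion could deepen the early dip somewhat, but we are scoring surviving cells that we can identify again, and acute oedema largely settles over the first week or two. We can check resting brightness and noise in those same cells, and treat any we cannot find as missing instead of unresponsive.

Then we have only eight trials under isoflurane, so borderline cells will switch categories between sessions. If we kept only baseline responders, that would create an artificial decline. Following all identified cells, with consistent anaesthesia and criteria, it mainly adds scatter.

So we should expect the curve to follow the biology: below one at weeks one and two, recovering around week three, and back near one and the sham value at week four. Shams should stay roughly flat. The depth of the dip depends on how many cells fall below threshold, but the design should show the recovery, so go ahead and book.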